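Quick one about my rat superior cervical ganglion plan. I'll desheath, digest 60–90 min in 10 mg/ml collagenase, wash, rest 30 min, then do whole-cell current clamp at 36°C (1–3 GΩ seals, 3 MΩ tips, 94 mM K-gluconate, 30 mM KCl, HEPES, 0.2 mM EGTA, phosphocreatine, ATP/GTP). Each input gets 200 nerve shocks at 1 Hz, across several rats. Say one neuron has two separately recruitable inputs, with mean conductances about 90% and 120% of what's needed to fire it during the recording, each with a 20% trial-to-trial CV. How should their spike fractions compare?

Each input fires the cell on the trials when its conductance exceeds threshold, so start by setting threshold to 100. Your weaker input has a mean of 90 and a standard deviation of 18, putting threshold about 0.56 standard deviations above its mean. The stronger has a mean of 120 and a standard deviation of 24, putting threshold about 0.83 standard deviations below its mean. Both distributions overlap threshold substantially.

If this ended up misleading you despite good seals, the step I would trace it to is break-in, because a seal measurement can't tell you what dialysis subsequently does to excitability. A damage leak is unlikely to be large, since a 1–3 GΩ seal adds only about 0.3–1 nS, against a resting conductance of roughly several nanosiemens. Your light calcium buffering and supplied nucleotides also limit the disturbance. More decisively, your 90% and 120% are defined against threshold during the recording, so any shift caused by break-in is already included. It could affect extrapolation to an untouched neuron, but it doesn't change this comparison.

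The other possibility is that the inputs or threshold drift during the 200 shocks. The stronger input would have to lose about a quarter of its strength relative to the weaker to erase the difference. That is unlikely at 1 Hz, where synaptic potentials don't sum and the afterhyperpolarization has largely recovered between shocks, and any steady depression is already in your means.

Assuming roughly normal fluctuations, expect the weaker input to fire the neuron on about 30% of trials and the stronger on about 80%, or roughly 60 and 160 spikes out of 200. The stronger should be nearly three times as effective, with both giving a mixture of spikes and failures.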